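To measure a drug in rat retina, one has to peel it cleanly from the pigmented layer behind. Brief formalin fixation helps, and although it sounds sure to wash the drug out, pigmented eyes keep most of it. The explanation isn't known.

To reuse a colour in tissue imaging, one bleaches the previous dye with borohydride. But AZDye 488 coupled to the replication label EdU keeps shining, also without explanation. Survival is welcome in one case and a nuisance in the other, but both times the expected loss doesn't come.

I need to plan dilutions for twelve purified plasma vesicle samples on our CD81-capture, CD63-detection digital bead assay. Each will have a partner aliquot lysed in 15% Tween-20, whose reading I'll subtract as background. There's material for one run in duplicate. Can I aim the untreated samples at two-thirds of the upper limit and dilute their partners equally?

My layout also counts on a treatment removing a signal that may well persist. Tween-20 corresponds to the formalin or bleach, and membrane scraps bearing both markers to the retained drug or dye. I'd be subtracting real signal.

Unlike those cases, this one can show a gain, nearly threefold on sparse evidence, probably from extra countable fragments. The partners could go off scale, and my corrected values would be negative.

I'll replace them with detergent-free aliquots sonicated cold for about 20 minutes, first confirming on spare pooled vesicles when the signal levels off near the blank. If I keep any Tween-20 wells, they won't be background. Their untreated samples must sit below a fifth of the upper limit, with treated wells at matched input and a further three- to fourfold dilution.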